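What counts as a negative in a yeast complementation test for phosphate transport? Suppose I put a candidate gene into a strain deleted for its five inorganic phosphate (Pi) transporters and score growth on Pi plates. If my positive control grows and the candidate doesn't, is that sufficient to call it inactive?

You need two more plates: Pi with 1 mM glycerol-3-phosphate (G3P), and G3P alone, each carrying your positive control and empty vector. A candidate that fails on Pi can still outgrow the vector on the mixture. How common this is remains unknown, since it rests on visual scoring of a single protein, EgPT8. Compare plates at matched times. An equal advantage on G3P alone leaves the substrate unresolved, while one that depends on Pi calls for tracer uptake. With working controls and no advantage anywhere, report no detectable activity.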